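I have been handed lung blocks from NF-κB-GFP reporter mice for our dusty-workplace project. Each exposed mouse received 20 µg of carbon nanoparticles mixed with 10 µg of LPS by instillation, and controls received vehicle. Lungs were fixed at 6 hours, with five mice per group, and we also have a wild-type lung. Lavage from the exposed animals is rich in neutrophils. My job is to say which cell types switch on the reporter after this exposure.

Signal in these sections arises when NF-κB drives enough GFP production for an antibody to reveal it above background. After a mild sterile stimulus, such as endotoxin-free carbon alone, every cell type can look blank in an inflamed lung, probably because too little GFP accumulates. For that kind of exposure I would identify responders by qPCR of target genes in purified populations.

These mice, however, received 10 µg of LPS with their particles. That is a strong stimulus of the kind the reporter displays well, so ordinary staining suits the question. I will go ahead as follows.

1. I will cut sections at several levels of each lung and code the slides so that I score them blind.
2. After antigen retrieval and blocking, I will stain all groups in one batch. I will pair anti-GFP with pro-surfactant protein C for type II cells, CCSP for club cells and CD68 for macrophages, and add a nuclear counterstain.
3. I will set the background using the wild-type lung and sections without primary antibody, paying attention to macrophage autofluorescence. Vehicle mice will give me baseline reporter activity.
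4. I will photograph systematically sampled fields at fixed settings, adding brightfield images to locate the carbon. A cell that contains particles will count as positive only if it also stains for GFP.
5. For each cell type in each mouse, I will divide the number of cells positive for both GFP and the marker by the number positive for the marker.
6. I will compare these fractions between exposed and vehicle groups, treating each mouse as one replicate.

I will report the cell types whose positive fraction clearly rises as activating the reporter. That conclusion applies to the mixture, since this design cannot separate the contribution of carbon from that of LPS.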